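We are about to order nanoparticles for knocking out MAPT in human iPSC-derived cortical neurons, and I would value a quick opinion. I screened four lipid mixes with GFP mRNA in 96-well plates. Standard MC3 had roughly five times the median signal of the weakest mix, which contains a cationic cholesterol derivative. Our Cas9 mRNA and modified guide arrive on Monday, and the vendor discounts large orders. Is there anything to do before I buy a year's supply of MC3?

Yes, run an editing comparison, and include that weakest mix. Even in identical neurons, a particle with a severalfold GFP advantage can yield less than half the indels of a rival. Editing needs a long mRNA and a short guide active together, which your screen never tested. The evidence is too limited to say that MC3 will lose, and dimness is no virtue in itself.

1. Buy only enough of the four mixes for a pilot.
2. Encapsulate Cas9 mRNA and your MAPT guide at a 1:1 mass ratio in each.
3. Give at least three wells 125 ng total RNA per 20,000 neurons in 100 µL. Give three more a reduced dose, to reveal differences that a plateau would conceal.
4. Wait about two weeks for indels to accumulate, then measure viability and sequence the target.
5. Divide each mix's mean indel fraction by that of MC3 at the same dose and harvest day.
6. Reproduce the lead using a fresh preparation and an independent differentiation.

Then claim your discount. If the top mixes fall within batch variation, decide on toxicity and price.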